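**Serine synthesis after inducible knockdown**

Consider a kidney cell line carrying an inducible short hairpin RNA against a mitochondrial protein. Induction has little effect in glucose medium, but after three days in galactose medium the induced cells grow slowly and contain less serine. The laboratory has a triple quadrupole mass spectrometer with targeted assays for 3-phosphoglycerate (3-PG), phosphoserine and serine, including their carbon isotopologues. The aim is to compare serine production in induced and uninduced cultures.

A hasty experiment with labeled glutamine could report no difference simply because neither culture had enough labeled 3-PG to reveal one. A sensitive detector does not put more label into the precursor. Galactose, for its part, enters glycolysis slowly.

The remedy is to let galactose establish the phenotype and let glucose supply the label. Minutes of glucose can label 3-PG well without erasing a block that developed over days.

After 72 hours on galactose, spike concentrated [U-¹³C₆]glucose into the existing medium without washing. Use the lowest dose that labels 3-PG well in a pilot. Quench at least three wells per condition at each of 10 and 30 minutes. After natural-abundance correction, calculate M+3 divided by the sum of M+0 through M+3, making sure the transitions cover every isotopologue. When 3-PG labeling is substantial and similar, lower phosphoserine and serine labeling indicates a downstream block.

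Validation is limited, and rapidly reversible defects may be missed, so check unpulsed cultures for accumulated 3-PG and depleted products. The result describes the routing of added glucose and does not measure absolute flux on galactose.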